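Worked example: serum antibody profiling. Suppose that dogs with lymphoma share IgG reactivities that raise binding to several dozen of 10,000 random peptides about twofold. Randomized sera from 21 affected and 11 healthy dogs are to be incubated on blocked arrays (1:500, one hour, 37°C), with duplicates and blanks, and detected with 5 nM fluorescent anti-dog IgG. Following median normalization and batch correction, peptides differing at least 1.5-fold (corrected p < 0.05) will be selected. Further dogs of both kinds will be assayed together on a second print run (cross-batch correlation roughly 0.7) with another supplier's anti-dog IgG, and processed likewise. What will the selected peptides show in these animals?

Let's follow the IgG from dog to number. Serum holds roughly 10 mg/mL, so at 1:500 we apply about 130 nM, of which the lymphoma-associated antibodies are a small share. Some stick to tubes or blocker, some bind other peptides, and weak binders leave in the wash. But the supposed twofold rise is already a difference in array binding, and the new sera face the same losses. With duplicates and 32 dogs, we should select many of the stronger, more consistent peptides, along with a few chance hits.

Next, the antibody meets a different print run. Peptide density and spot quality may change, and a correlation of 0.7 tells us that this variation is substantial. Could it erase the pattern? A spot that captures half as much IgG does so for both groups, which are assayed together, so their ratio survives. To lose it, the spot must sink into background, saturate or present its peptide quite differently. That may happen to a few, but is unlikely across dozens.

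The retained IgG then becomes fluorescence through the new secondary. A change in brightness again affects both groups. We would lose the signal if the informative antibodies belonged mainly to a subclass this reagent barely recognizes, but ordinary polyclonal anti-dog IgG has broad coverage, making that unlikely.

Finally, we process the numbers. Several dozen raised spots among 10,000 hardly move the median, so normalization leaves them intact. Batch correction should also spare the difference, because diagnosis is not tied to print run.

We should therefore see most selected peptides binding more IgG in the new lymphoma dogs than in the new healthy dogs, with the panel still separating the groups. Absolute intensities will shift, a few peptides will drop out, and the ratios will probably be somewhat smaller than at discovery, since selection favours lucky overestimates.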